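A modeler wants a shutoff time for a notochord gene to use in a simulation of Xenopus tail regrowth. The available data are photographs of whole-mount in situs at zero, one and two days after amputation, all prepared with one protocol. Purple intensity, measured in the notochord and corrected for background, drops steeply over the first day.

The obvious calculation fits a decay curve to intensity. Consider, however, how color forms.

Before saturation, signal is roughly S = k × M × A × T, where k is a constant, M is transcript abundance, A is the fraction accessible to reagents, and T is development time. With matched processing,

S(healed)/S(fresh) = [M(healed)/M(fresh)] × [A(healed)/A(fresh)].

Amputation opens the notochord and epithelium reseals it within a day. Thus A falls, producing apparent decay even when M is constant.

Detection requires S to exceed a threshold, so conditions must be chosen where A is small, in healed tails. To improve access and accumulate color, combine 15 minutes of proteinase K, 10 minutes for every wash in PBS with 0.2% Tween, and about 24 hours of BM Purple with levamisole. These values are empirical and only lightly tested, so verify tissue integrity and sense background in a pilot.

The access ratio remains unknown afterwards, so intensities still cannot supply a decay rate. Give the simulation a shutoff only if hybridizing sectioned tails confirms one.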